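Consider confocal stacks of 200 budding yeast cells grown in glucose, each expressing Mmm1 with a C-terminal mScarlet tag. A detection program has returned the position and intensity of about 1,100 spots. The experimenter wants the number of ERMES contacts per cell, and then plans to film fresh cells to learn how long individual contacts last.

Most people would divide spots by cells, obtain 5.5, and be reassured that this is typical for glucose. To see what that misses, consider how a spot arises.

Any sufficiently dense cluster of tagged Mmm1 produces one. Because Mmm1 is anchored in the ER, clustering need not involve a mitochondrion. The count in a cell is therefore N = C + S, where C counts mitochondria-associated foci and S counts strays, which lie elsewhere and lack detectable partner subunits.

If a fraction p of cells contain strays, averaging k each, then

mean N = mean C + pk.

Take p as roughly one quarter and suppose k is 1. The excess is 0.25, or about 5%, which is easily overlooked in a strain that grows well. Nevertheless, every fourth cell offers a false contact to track. Neither intensity nor longevity is known to identify it, and subtracting pk cannot say which spot to discard. Each focus needs independent evidence, which leads to this procedure.

1. Avoid the source of S by tagging endogenous Mdm12 or Mdm34 at its C terminus.
2. Record a matrix marker too, covering whole cells in 0.2–0.3 µm steps.
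3. Within single slices, measure each focus's distance d from mitochondrial signal. Accept d ≤ D, where D can be calibrated on foci containing two subunits. D must allow adjacency because ERMES lies outside the matrix.
4. If Mmm1 is retained, apply that test to every focus, ideally with a partner subunit. Report excluded foci over total foci, and affected cells over total cells. The value of p rests on limited W303 evidence, and k was assumed, so measure both.
5. Apply the test throughout each track. Demand one minute of persistence for appearances, and one minute per state, confirmed in one plane, for fusion or fission. A focus that outlasts the movie gives only a minimum lifetime.

Finally, C counts clusters, so check morphology, brightness and protein abundance before interpreting a decline as tether loss. It neither includes other tethers nor proves bridging or lipid transfer.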